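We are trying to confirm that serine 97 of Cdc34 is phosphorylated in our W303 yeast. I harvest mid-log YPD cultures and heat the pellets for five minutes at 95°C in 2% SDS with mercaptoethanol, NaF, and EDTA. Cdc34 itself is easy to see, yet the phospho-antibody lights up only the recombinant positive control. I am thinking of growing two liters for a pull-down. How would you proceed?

Hold off on the large culture and test your lysis. This site's signal can disappear during hot SDS extraction even with NaF and EDTA, so a pull-down from that material could be equally empty. A control that skips lysis would miss the problem.

1. Snap-freeze two pellets from the same small culture, and extract one as before.
2. Bead-beat the second in chilled Tris-buffered saline with 1% Triton, 50 mM NaF, 5 mM EDTA, and protease inhibitors. Use three one-minute bursts separated by cooling.
3. Add sample buffer, reserve half unheated, and give the remainder five minutes at 95°C.
4. Blot 50 µg of each side by side, comparing phospho-signal relative to total Cdc34.

Adopt whichever preparation shows the band best, since you may need no enrichment. Confirm that the band shifts with tagged Cdc34 and disappears with phosphatase. If all lanes stay empty, check recovery by adding your control before breakage.

The evidence is only qualitative and the cause is unsettled, so step 3 asks whether heat itself matters.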